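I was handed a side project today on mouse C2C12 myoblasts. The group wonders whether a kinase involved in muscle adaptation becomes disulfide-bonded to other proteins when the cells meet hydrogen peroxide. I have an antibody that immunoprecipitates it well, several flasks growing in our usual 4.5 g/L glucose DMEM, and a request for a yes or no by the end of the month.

The usual approach would be to dose these flasks and run a non-reducing blot, but a blank lane would not justify a no. Abundant glucose can hide peroxide-induced disulfides, probably by fueling their NADPH-dependent removal. That rests on limited evidence for tagged p53 in HEK293T cells, and FOXO factors respond even in high glucose, so I must check my kinase both ways.

I'll move half the cultures to 1 g/L glucose, some overnight and some for several days, and keep them there during exposure. Using PBS only for the exposure doesn't rescue p53, so I won't rely on that shortcut. I'll keep everything subconfluent to avoid differentiation.

Each medium needs untreated dishes, a peroxide series and diamide near 200 µM, sampled first at about 15 minutes. I'll block with 100 mM N-ethylmaleimide in PBS (five minutes, 37°C), lyse with 100 mM iodoacetamide, and immunoprecipitate. A yes means peroxide adds sharp upper bands that disappear on reduction. Whichever answer I give, the glucose concentration goes beside it.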